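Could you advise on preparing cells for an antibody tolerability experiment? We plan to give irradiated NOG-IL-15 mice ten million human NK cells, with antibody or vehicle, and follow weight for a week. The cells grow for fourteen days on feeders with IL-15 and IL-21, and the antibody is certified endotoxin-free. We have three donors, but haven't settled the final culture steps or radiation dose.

Endotoxin would be most people's first concern, but your certificate covers that. Look instead at the unspecified stretch just before your test. Whatever living things experience then can remain with them during measurement. Frozen and thawed cereal leaves, for example, predict winter survival better when collected after weeks of frost, possibly because the weather has conditioned their membranes.

For your cells, the weather is the expansion medium. If they stay in cytokines until harvest, they can cause weight loss by themselves within 24–48 hours, probably because they arrive activated. Its severity varies by donor. That could bury a modest antibody effect, or make the combination look intolerable.

Withholding all cytokines for the last two to four days can prevent this without costing engraftment. Grow surplus cells, wash them on day 12, and reseed without cytokines, even IL-15. On day 14, recount viable cells and check that the activation marker CD69 has fallen against an unrested aliquot. Give the mice 0.9 Gy on day 10, since 1.5 Gy can itself cause marked weight loss in this strain.

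Not every lab finds the same, so pilot each donor without antibody, beside irradiation-only controls, and weigh daily. If the cells still cause losses, extend the rest towards four days, provided viability holds.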